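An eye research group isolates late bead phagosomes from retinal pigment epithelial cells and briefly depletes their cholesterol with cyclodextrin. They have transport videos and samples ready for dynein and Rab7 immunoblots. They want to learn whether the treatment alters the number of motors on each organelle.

**1. Would a doubled dynein-to-Rab7 ratio mean more motors?**

Not necessarily. Extracted macrophage phagosomes keep their dynein but shed about half their Rab7 and flotillin, which alone doubles the ratio.

**2. Would poorer transport mean fewer motors?**

It need not, because dynein can stay attached, though less clustered, while movement fails.

**3. What should the group measure?**

They should compare each protein individually at equal bead loading, set by optical density at 600 nm against bead standards. Evidence across laboratories is mixed, so both proteins need checking in these retinal phagosomes.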